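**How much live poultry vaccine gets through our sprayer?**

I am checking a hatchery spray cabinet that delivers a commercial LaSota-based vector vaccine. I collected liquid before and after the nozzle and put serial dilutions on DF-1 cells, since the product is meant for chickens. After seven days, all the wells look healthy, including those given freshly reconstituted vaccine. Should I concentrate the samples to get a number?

**Best answer:** Change the cells first. DF-1 can be infected without visible damage, and HEK293 may show only scattered rounding that leads to undercounting. Put your dilutions on adherent Vero cells in serum-free VP-SFM with glutamine and 1 µg/mL TPCK-trypsin. On days 4 and 7, score aggregates or monolayer disruption against trypsin-treated mocks. Visibility depends on the construct and medium, and few constructs have been checked, so first confirm that your fresh vaccine gives clear positives. Success with a GFP version would not establish that.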